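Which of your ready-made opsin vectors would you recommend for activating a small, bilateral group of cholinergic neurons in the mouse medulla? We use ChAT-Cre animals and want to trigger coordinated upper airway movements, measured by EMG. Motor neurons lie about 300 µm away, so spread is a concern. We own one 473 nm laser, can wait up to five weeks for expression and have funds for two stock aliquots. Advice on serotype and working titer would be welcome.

I don't supply vectors, but I'd buy AAV-EF1a-DIO-hChR2(H134R)-EYFP in AAV5, a standard stock item from repositories such as Addgene that suits your laser. Make the second aliquot the same construct in AAV2 if available, since it spreads less, though it labels fewer cells. Avoid AAV9 and retrograde capsids here.

Your main difficulty is that motor neurons also express ChAT, so selectivity depends on the injection. Start with 30 to 50 nl per side at about 2 to 5 × 10¹² vg/ml, delivered through a glass pipette at 10 to 20 nl/min. Aim slightly away from the motor pool, wait ten minutes before withdrawing, and allow four weeks for expression. Check spread and coverage on each side with ChAT staining in two or three mice before committing the rest.

Split the laser for bilateral light, and begin with 1 to 5 mW at each fiber tip and 10 ms pulses at 20 Hz. EMG responses that follow every pulse at a fixed latency of a few milliseconds, especially with EYFP in motor nerve roots, suggest direct motor neuron activation. If you see that, reduce the volume or switch to AAV2 before lowering the titer.

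If you're targeting the postinspiratory complex, cut back cautiously. Sparse, uneven expression may give swallow lookalikes that peak in laryngeal before submental muscles and lengthen with the pulse. Check with 40 to 200 ms pulses, and score these separately.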